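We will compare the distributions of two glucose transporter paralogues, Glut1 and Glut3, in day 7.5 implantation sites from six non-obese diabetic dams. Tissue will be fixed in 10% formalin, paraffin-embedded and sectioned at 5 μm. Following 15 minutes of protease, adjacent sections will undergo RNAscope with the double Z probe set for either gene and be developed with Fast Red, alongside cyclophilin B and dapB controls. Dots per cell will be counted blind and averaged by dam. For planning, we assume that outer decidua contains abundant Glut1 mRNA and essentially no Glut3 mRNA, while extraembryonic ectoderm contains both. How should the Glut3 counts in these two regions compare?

Glut3 counts should be clearly higher in extraembryonic ectoderm than in outer decidua. We expect distinct red dots over most ectoderm cells, while decidual counts should sit at or near the dapB background, well below one dot per cell. The difference should run the same way in all six dams.

Because the genes are related, abundant decidual Glut1 mRNA might seem a source of false Glut3 dots. For that to happen, however, both halves of a Z pair would have to bind side by side on the wrong transcript, across roughly 50 bases, and about three such pairs would have to bind to give a visible dot. These paralogues differ at roughly a third of their coding positions, far too many for probes designed against Glut3 to do that. A lone, misplaced Z probe does not hold the amplifier stably. Glut1 abundance should therefore add no appreciable signal.

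We will score sections in which cyclophilin B is readily detected in both regions and dapB is essentially blank. Strong decidual Glut1 staining on the adjacent section will also show that the RNA there is preserved and accessible. We will then compare mean Glut3 dots per cell between regions within each dam, giving six paired observations. Ectoderm signal alongside background decidual counts will be read as a real regional difference in Glut3 mRNA, in contrast to Glut1, which should appear in both.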